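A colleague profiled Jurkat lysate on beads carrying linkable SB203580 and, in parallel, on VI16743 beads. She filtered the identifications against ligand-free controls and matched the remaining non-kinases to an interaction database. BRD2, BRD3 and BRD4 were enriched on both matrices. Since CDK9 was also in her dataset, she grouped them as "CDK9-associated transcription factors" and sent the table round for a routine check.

Patterns like this can arise when an immobilized kinase inhibitor occupies bromodomain pockets, collecting BRD2, BRD3 and BRD4 while kinases bind independently. No recognizable acetyl-lysine mimic is required, and both of her chemically distinct ligands are known to enrich the three.

Her database match therefore proves little, particularly as only BRD4 carries the CDK9-recruiting motif. She should relabel them as putative direct binders, noting that enrichment leaves indirect capture possible. Separate titrations of a BET inhibitor and a CDK9-selective inhibitor will test this. Direct binders should respond to the former and remain bound as CDK9 departs.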